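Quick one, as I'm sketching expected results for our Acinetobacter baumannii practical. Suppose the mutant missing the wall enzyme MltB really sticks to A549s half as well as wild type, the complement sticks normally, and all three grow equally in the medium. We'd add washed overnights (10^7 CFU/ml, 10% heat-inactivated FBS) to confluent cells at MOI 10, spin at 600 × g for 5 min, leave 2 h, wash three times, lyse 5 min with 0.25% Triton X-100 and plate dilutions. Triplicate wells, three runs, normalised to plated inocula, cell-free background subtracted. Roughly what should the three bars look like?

This assay counts bacteria that stay with the monolayer through the washes and then survive to form colonies. The spin brings all three strains into contact with the cells, the washes remove loosely held bacteria, and Triton releases the rest by dissolving the host membranes. With equal growth, and each strain normalised to its own inoculum, the counts should track how well they stick.

Since MltB works on the wall, I did wonder whether the Triton could kill some of the mutant and exaggerate its defect. To move the bar appreciably, it would have to kill a sizeable fraction within five minutes. Triton is a mild, non-ionic detergent that the Gram-negative outer membrane excludes well, and your first tenfold dilution takes it down to 0.025%. Rapid killing would need a badly compromised outer membrane, which is unlikely in a mutant that grows normally in your medium. Even a 10% loss would only turn 50% into 45%, well within plating scatter, so I wouldn't alter the sketch for it.

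Draw wild type at 100%, the mutant at about 50% and the complement back at about 100%. As a rough guess, allow error bars of 10 to 25% of each bar's height, and don't be surprised if the complement lands a little above or below wild type. Average the triplicate wells within each run, then plot the three run means as your replicates.

If you plot percentage of inoculum instead, the absolute heights will depend on the isolate, how hard the students wash and how much growth occurs in two hours. Purely as an illustration, a wild-type recovery of 10% would put the mutant near 5% and the complement near 10%. Either way, you should see two matching bars with a half-height mutant between them.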